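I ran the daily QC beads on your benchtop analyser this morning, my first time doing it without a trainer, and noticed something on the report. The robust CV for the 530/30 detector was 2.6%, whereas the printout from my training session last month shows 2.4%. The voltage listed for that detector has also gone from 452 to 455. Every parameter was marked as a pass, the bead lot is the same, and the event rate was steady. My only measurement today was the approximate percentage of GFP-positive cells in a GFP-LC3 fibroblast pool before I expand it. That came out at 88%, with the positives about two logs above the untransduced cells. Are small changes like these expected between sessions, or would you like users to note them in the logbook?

Yes, changes that small are expected between sessions. A robust CV moving from 2.4% to 2.6% and a three volt adjustment are ordinary day to day variation, and with every parameter passing on the same bead lot, the instrument is behaving normally.

There's no need for a special logbook note beyond your usual entry. What is worth recording and reporting is a QC warning or failure, a sudden large jump in voltage, CVs that keep climbing over several sessions, or an unstable event rate.

Your GFP measurement is fine too. With positives two logs above the untransduced cells, drift of this size would make no practical difference to the 88%, so go ahead and expand the pool.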